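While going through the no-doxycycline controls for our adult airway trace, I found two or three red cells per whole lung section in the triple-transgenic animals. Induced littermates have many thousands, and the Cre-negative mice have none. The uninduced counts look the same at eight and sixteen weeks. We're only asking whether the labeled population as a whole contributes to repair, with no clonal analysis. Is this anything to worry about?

No, that's fine for your question. A few red cells without doxycycline is ordinary low-level leak in a tetO-Cre system, where even brief Cre expression marks a cell permanently. The clean Cre-negative mice show that the reporter itself is tight, and the matching counts at eight and sixteen weeks show that background isn't accumulating appreciably. Two or three cells against many thousands is around a tenth of a percent or less, which won't change a population-level conclusion.

The one control I'd include, if it isn't already planned, is a few uninduced triple-transgenic mice given the same injury and collected at the same endpoint. That shows whether injury itself triggers recombination or expands those rare cells. If they remain sparse beside the induced animals, you can attribute the labeled repair to the cells you marked with doxycycline.

Keep your usual washout before injury, commonly a couple of weeks, so that residual drug doesn't label cells that switch on the driver during repair. Report the uninduced counts in the methods or a supplementary panel, imaged with the same settings, and carry on with the trace.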